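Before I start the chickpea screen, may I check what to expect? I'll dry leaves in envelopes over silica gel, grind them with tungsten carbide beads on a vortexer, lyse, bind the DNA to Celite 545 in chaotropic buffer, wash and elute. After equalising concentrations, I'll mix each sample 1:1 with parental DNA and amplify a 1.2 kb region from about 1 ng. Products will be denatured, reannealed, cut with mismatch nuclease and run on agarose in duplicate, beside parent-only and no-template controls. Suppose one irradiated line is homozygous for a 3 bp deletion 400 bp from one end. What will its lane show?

I'll begin with whether this extraction leaves enough intact template. The chickpea genome is roughly 740 Mb, or about 0.75 pg per haploid copy, so 1 ng holds around 1,300 copies, half from the line and half from the parent. Silica-dried leaves preserve DNA well, and bead grinding followed by silica binding usually leaves fragments of many kilobases. Even if they averaged only 3 kb, roughly two thirds of the targets would span 1.2 kb unbroken. Yield would have to be extraordinarily poor to fall short of a nanogram, and using so little also dilutes inhibitors. I don't see fragmentation or scarcity as a real obstacle.

Next I wonder whether enough heteroduplex will form. The homozygous line alone would give none, but the parental DNA supplies the other allele, and a 3 bp difference won't bias amplification. Random reannealing of an equal mixture gives about 50% heteroduplex. Even a threefold imbalance in amplifiable template would give about 38%, so imperfect equalisation hardly matters.

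Will the cut products be visible? A three-base loop is a good substrate for mismatch nuclease, although digestion is usually incomplete. If I load roughly 200 ng of product and a third to a half of the heteroduplex is cut, I get about 20 to 35 ng in the larger fragment and 10 to 17 ng in the smaller. Both are detectable on stained agarose.

I therefore expect the lane to show a strong uncut band at 1.2 kb and two fainter bands at about 800 and 400 bp, in both duplicates. The 400 bp band should be about half as bright as the 800 bp band. The parent-only lane should show just the full-length product, and the no-template lane should have none. Sequencing will then identify the deletion and which end it lies nearer.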